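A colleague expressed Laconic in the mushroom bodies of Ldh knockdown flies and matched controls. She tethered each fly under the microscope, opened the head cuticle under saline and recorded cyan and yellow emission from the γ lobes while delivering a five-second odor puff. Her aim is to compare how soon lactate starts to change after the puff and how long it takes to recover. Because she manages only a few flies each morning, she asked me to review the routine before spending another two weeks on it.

I first considered whether she was doing live work unnecessarily. That happens when someone wants only a relative resting difference between genotypes and assumes fixation would erase it. For that purpose, adult brains can be dissected in PBS, fixed for 30 to 45 minutes in ice-cold 4% paraformaldehyde and imaged later.

Her measurements, however, are onset and recovery times after a puff. She needs to follow the same lobe from moment to moment, and a fixed brain offers only one reading. Live imaging is the right choice, and I advised her to carry on as follows.

1. Alternate knockdown and control flies within the same circadian window each morning, allowing equal settling time after surgery.
2. Excite the donor near 458 nm at low power and collect both emission channels simultaneously, so that movement affects them together.
3. Record a stable baseline, deliver the odor and continue until the signal settles. Use a frame interval well below the delays she hopes to resolve.
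4. Include clean-air puffs and unstimulated recordings to reveal mechanical artifacts and bleaching.
5. Register the frames, correct background and outline the γ lobes separately from the other compartments.
6. Calculate R = YFP/CFP for each frame, and then (R − R0)/R0, where R0 is the mean before the puff. Laconic loses FRET on binding lactate, so a downward deflection means that lactate has risen.
7. Define onset and half-recovery by the same criteria for every trace, average repeated puffs within each fly, and compare genotypes with the fly as the unit.
8. Apply lactate at the end of some recordings to confirm that R falls. A flat odor trace says little if the sensor cannot be shown to respond.

Her design suits her question, and the remaining mornings at the microscope are justified.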